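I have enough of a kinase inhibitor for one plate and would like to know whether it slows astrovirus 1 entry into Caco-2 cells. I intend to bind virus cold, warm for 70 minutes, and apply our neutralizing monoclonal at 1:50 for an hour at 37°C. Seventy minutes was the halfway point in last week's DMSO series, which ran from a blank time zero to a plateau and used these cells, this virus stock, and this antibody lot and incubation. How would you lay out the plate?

Your 70 minutes was measured with the very antibody treatment you are about to use, on the same virus and cells, so go ahead with it.

Timing goes wrong when the interval is imported from a genome release assay, another antibody or another virus. Astrovirus can take far longer to escape antibody than to release its genome, and a borrowed interval can leave controls almost empty. Your series already brackets the relevant midpoint, and its blank start shows that the monoclonal neutralizes bound virus. No further calibration is needed.

Divide the plate into four replicated groups: DMSO with antibody, DMSO without, inhibitor with antibody, and inhibitor without. Match the DMSO concentration throughout, and reserve a few wells for antibody at time zero. Warm for 70 minutes and stop exactly as you did last week.

For each treatment, divide the count with antibody by its own count without. Expect DMSO to land near one half. A clearly smaller value with inhibitor supports slower entry, provided the monolayers remain healthy.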